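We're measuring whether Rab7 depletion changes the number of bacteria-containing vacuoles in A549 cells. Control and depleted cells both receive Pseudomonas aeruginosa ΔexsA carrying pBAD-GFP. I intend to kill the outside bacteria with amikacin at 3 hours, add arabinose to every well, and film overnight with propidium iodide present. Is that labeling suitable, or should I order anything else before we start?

Go ahead and induce every well alike, using 1% L-arabinose at 3.5 to 3.75 hours. Induction can mislead when a strain has a working type III secretion system, because it can reduce secretion and cytoplasmic spread. Your only strain is ΔexsA, which already lacks that activity, so you need no second reporter. Adding arabinose after amikacin also keeps killed surface bacteria dark. Image hourly from 4 to 20 hours, and compare vacuole counts per invaded cell between the two host conditions, including only cells that exclude propidium iodide.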